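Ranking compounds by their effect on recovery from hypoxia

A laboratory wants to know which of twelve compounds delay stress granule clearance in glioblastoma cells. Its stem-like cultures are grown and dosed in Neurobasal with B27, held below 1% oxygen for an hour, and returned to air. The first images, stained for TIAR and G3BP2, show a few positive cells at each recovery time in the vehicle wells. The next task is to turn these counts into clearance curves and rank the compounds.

Clearance can be measured only after granules have formed. Neurobasal contains about 0.23 mM sodium pyruvate, which can prevent their induction by hypoxia, so curves fitted to these vehicle counts may describe only background.

Establish induction first. Compare growth medium, pyruvate-free medium, and pyruvate-free medium with 1 mM pyruvate restored, each in hypoxia and normoxia. The evidence for suppression is narrow, and this add-back distinguishes it from the effect of withdrawing B27.

Then repeat the screen. An hour before hypoxia, rinse the cells into serum-free, pyruvate-free, high-glucose DMEM with glutamine, adding compound or vehicle. Handle normoxic controls identically. Remove half the medium just before gassing, and give one hour of hypoxia. Fix one set immediately and others at 15, 30, 60 and 120 minutes, since granules normally dissolve within half an hour.

Score double-positive cytoplasmic foci in at least 100 cells per condition, in triplicate. Rank compounds by how slowly the positive fraction falls from its starting value, relative to vehicle. Drug-induced persistence can occur despite pyruvate, so granules in a treated well do not validate the original medium.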